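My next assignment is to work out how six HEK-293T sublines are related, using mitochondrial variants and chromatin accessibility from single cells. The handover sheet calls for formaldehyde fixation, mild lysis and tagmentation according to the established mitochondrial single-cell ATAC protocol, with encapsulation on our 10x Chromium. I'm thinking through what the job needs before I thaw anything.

I remember that formaldehyde gives disappointing mitochondrial recovery from these cells when the protocol is moved to DNBelab C4, where I would choose cold methanol. This run is on the Chromium, the platform the protocol was developed for, so formaldehyde is the right choice and the sheet can stand.

I'll fix, lyse and load as specified, align against a reference with nuclear copies of mitochondrial DNA masked, and group the sublines by their shared variants. I can thaw the cells and proceed as planned.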